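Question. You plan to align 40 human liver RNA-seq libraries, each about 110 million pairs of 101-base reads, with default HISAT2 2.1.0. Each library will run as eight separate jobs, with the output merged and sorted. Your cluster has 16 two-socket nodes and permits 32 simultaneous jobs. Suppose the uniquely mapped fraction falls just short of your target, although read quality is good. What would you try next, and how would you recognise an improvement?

Model answer. Before changing anything, I would note that each library is shared among independent copies of a program that learns while it runs. Such copies each build their own partial knowledge, so the number of copies becomes an analysis setting.

Here the knowledge is the splice sites that HISAT2 finds in earlier reads. One might expect smaller jobs to leave more reads ambiguous, but HISAT2 does the reverse. Learned junctions probably reveal additional placements, so a job lacking them calls a multimapped read unique. The eight-way split is therefore unlikely to explain the shortfall, and moving to 32 jobs might reach the target without placing reads any better.

Relative to an unsplit run, expect 8 to 32 chunks to give roughly 1–2% more unique reads and 7–11% fewer secondary alignments, although these sizes rest on limited evidence. Alignment rate moves by under 0.1 percentage point and hides the change.

My next run would therefore be one representative library aligned unsplit. For unique reads and secondary alignments, I would calculate 100 × (merged − unsplit) / unsplit. I would then explore trimming or reference changes using a few multithreaded processes, holding their number fixed and comparing mismatch rates too. Any gain obtained merely by adding chunks would not count as an improvement.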